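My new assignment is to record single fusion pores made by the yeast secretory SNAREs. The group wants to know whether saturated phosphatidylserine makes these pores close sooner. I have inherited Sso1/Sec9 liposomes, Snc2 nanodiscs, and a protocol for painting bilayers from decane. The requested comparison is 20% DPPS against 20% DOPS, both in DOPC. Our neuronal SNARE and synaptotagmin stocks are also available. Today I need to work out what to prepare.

The inherited protocol assumes that every lipid dissolves in decane, and DPPS does not do so well enough. I could end up recording from mostly DOPC and wrongly conclude that yeast pores ignore saturation. I cannot trust warming to keep it dissolved. Using only DOPS would be easy, but its kinked chains lack the very packing I was asked about.

Hydrated lipid can form a bilayer with decane's help, so I will start in water. Each mass is total concentration × volume × mole fraction × molecular weight. For 0.5 mL at 30 mM, I need 9.4 mg DOPC and 2.3 mg DPPS. The control takes 2.4 mg DOPS instead and follows the same route.

I will blend 5 µL of suspension with 1 µL of Sso1/Sec9 liposomes, starting near 400 µM lipid and 400 nM protein. I will pipette this onto the aperture and leave the cup horizontal in a vacuum desiccator for 60 minutes. Once dry, it goes straight into the holder and is filled with 25 mM HEPES, 10 mM KCl, pH 7.4.

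The hole will be clogged, so I must press hard on the cup's top to force a little buffer out. Next I will fill the cis side with 25 mM HEPES, 100 mM KCl and reseal using a fine brush carrying nothing but decane. After capacitance shows thinning, I will exchange the cis buffer, wait for a quiet trace, and add Snc2 nanodiscs. Multiple pores would tell me to try less Sso1/Sec9.

Two uncertainties remain. The yeast proteins may not survive drying, so I will first look for pores in DOPS that depend on their presence. Also, evidence for DPPS incorporation is sparse and indirect. Using our neuronal proteins, I will check that 0.5 mM free calcium stabilizes synaptotagmin-1 pores only in DOPS, while synaptotagmin-7 remains responsive in DPPS.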